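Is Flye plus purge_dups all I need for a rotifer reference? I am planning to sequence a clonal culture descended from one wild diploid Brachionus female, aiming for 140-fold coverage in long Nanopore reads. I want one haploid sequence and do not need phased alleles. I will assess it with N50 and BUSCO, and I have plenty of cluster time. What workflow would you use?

Start there, and stop if duplication is low and contiguity is adequate. One pass can, however, leave many haplotigs, which are extra contigs representing the other allele. Purging also never rebuilds the contigs it keeps, so your reads may support a better assembly than you see.

If haplotigs persist, the key move is to take out their reads and assemble afresh. For tunicate genomes around 60 Mb, using Flye and Nanopore coverage above 100-fold, repeating this leaves none flagged and typically raises contiguity in the first rounds. That experience does not establish that rotifer sequence will be preserved, so include the checks below.

1. Flag haplotigs with purge_dups. Inspect its cutoffs every round, because removing reads lowers depth.
2. Align reads uniquely with LAST and last-split against the whole assembly, with the haplotigs still present.
3. Drop reads aligning to haplotigs and run Flye from scratch.
4. Repeat until nothing is flagged, saving each assembly.
5. Pick the best balance of contiguity and few duplicated BUSCO genes, even if it is an early round. Exclude rounds with appreciably lower completeness.
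6. Re-purge your first draft and score it the same way, before any joining. If your pick is no better, use that draft.
7. Map the unfiltered reads to your pick. Joins that no reads span suggest misjoins, and new regions at twice normal diploid depth suggest collapsed copies. If either appears, restore the affected reads or go back to an earlier round.

Better scores do not tell you why contigs grew. The graph might have fewer forks with one haplotype gone, or real repeats might have been discarded, which BUSCO can miss. Nobody has benchmarked the loop against re-purging and joining, either.

With your depth and computing time, run it if one purge falls short, and keep the best round that passes.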